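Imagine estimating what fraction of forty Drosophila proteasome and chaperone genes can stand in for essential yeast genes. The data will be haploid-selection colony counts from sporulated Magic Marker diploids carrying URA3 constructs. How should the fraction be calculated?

Each tetrad contains two wild-type spores and two deletion spores that die unless rescued. Any survivor that resists G418 and fails on 5-FOA therefore demonstrates rescue, even a small third one. Bulk plating instead measures the true fraction multiplied by a detection rate, which varies between labs and can be around two-thirds for some constructs. So compare a few plating negatives with tetrads from ordinary heterozygotes, including empty-vector and native-gene controls. Unless the methods agree and native genes pass, dissect every negative. Then add recovered rescues to plating positives and divide by forty.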